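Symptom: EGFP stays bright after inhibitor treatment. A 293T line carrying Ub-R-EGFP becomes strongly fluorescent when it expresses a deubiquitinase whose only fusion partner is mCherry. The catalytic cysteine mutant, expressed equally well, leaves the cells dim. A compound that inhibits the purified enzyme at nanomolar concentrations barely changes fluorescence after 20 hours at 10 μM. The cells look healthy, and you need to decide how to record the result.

Record the compound as showing little cellular inhibition under these conditions. Persistent brightness can mislead when a tight anti-GFP nanobody holds the enzyme on the reporter, because that fusion can stabilize EGFP without catalysis. Your enzyme has no nanobody, and its dim mutant shows that rescue requires activity, so there is no tether to weaken. Normalize to vehicle as usual and report an IC50 above 10 μM. Then check permeability, efflux and compound stability, since cellular potency can be hundreds of times weaker than biochemical potency.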